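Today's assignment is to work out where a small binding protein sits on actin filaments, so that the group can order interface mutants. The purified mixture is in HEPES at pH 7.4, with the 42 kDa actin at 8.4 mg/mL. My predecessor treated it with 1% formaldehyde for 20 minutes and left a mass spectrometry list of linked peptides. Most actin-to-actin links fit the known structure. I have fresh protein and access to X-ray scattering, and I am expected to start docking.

I cannot dock from this list yet. That dose belongs to cell fixation, and in solution it can disorder and aggregate assemblies within 10 minutes. Some links could therefore mark contacts within clumps. Agreement with the structure is weak comfort, because most links can still fit after an assembly is damaged. I need a preparation whose shape I have checked.

1. I will change to BS³, dissolved at the last moment in amine-free buffer at pH 7.4. I expect 1-10 mM to spare overall shape for up to an hour.
2. I will calculate molar excess as mM × kDa ÷ mg/mL. Here 1 mM is fivefold over actin, so I will also try 2 mM, which reaches the bottom of the usual 10- to 110-fold range.
3. I will quench portions at 15, 30 and 60 minutes with 50 mM Tris, pH 8, and find the mildest condition giving sufficient linkage on a denaturing gel beside untreated material.
4. I will pellet an untreated aliquot and cross-link its supernatant identically. Subtracting its scattering at matching times removes the contribution of unassembled protein.
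5. I will overlay the corrected treated and untreated curves. Extra intensity below q of about 0.5 nm⁻¹ or smeared oscillations will disqualify a condition. An upturn proportional to q⁻⁴ would point to large, compact aggregates.
6. I will identify links from a passing sample, set aside those also present in the supernatant, and apply a Cα distance limit of about 30 Å to the remainder for checking and docking.

Should formaldehyde prove essential, I will use 0.1% for 10-20 minutes, quench with 500 mM Tris, pH 8, leave gel samples unheated and accept severalfold fewer links. Experience with filaments is thin, so my own overlay must pass before we order mutants.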